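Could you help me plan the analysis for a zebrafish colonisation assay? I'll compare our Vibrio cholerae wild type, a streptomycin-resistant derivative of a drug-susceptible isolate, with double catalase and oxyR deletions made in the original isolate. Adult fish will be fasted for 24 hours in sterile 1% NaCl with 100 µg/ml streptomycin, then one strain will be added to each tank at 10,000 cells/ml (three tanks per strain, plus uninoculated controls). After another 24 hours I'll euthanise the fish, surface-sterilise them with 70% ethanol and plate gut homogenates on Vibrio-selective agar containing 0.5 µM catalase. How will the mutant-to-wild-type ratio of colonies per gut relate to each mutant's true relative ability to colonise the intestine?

Let's start with what a colony represents: a bacterium that survived the tank, reached the gut, persisted and grew on the plate. We want only the gut steps to differ between strains.

Our wild type is streptomycin-resistant, but the deletions were made in the susceptible parent. With no water change described, they enter 100 µg/ml streptomycin, a concentration routinely used to eliminate susceptible Vibrio. At 10,000 cells/ml, we cannot count on resistant variants to rescue them. If catalase and OxyR were irrelevant to colonisation, we would still see well-colonised wild-type fish and nearly blank mutant plates. Uninoculated tanks would not expose this.

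We might also lose peroxide-sensitive mutants during plating, but the added catalase addresses that, making it a much smaller concern. It cannot revive antibiotic-killed cells.

So the ratio will greatly underestimate each mutant's true ability, probably falling to zero or the detection limit, and no analysis can correct it. We should compare strains sharing one background. With the existing mutants, we can use the original susceptible isolate as wild type, rinse the fish and move them through antibiotic-free water before inoculation. We should also use streptomycin-free plates and count viable bacteria in the water at the start and end.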